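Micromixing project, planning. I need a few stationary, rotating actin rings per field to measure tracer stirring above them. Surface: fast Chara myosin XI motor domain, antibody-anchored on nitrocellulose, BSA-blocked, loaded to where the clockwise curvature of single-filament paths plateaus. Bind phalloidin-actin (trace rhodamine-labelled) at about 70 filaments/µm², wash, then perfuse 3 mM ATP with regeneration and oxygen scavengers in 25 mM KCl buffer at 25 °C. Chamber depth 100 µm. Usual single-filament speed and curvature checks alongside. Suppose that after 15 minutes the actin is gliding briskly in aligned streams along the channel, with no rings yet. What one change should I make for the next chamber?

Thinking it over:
Brisk gliding would tell me that the motors and ATP supply are working, and streams would tell me that the filaments already interact strongly enough to align. My reflex would be to push the collective behaviour harder with more actin or methylcellulose. But a ring needs the small clockwise bias at each leading tip to accumulate into a full turn, and stronger alignment helps only if a stream has room to bend.

How much room have I left? Taking a filament as 3 µm long and 8 nm wide, 70 per square micrometre gives about 1.7 times the area of the surface. Even at 1 µm long they would cover more than half of it. A tip that starts to veer therefore meets a neighbour almost immediately and is steered back into line. If traffic runs both ways, opposing filaments veer towards opposite sides, so their biases largely cancel. That would give fast, straight streams while my sparse control still curves perfectly well.

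More myosin is unlikely to overcome this, because I have already loaded to the curvature plateau. The direction of the streams does implicate perfusion, which probably combs the actin along the channel. Still, the flow stopped long ago, and it is the packing that would preserve its imprint. Gentler perfusion might just give me the same sheet pointing elsewhere. Waiting could let a few rings nucleate at defects, and I cannot exclude that, but at Chara speeds each filament has already travelled many millimetres in 15 minutes, ample distance to turn if it were free to.

Thinning the carpet should open gaps into which streams can curl and close on themselves. Going too far risks losing collective motion, so I want a severalfold reduction. I am moderately confident of the direction and less so of the number. For the next chamber I will bind about 20 filaments/µm² from the same actin stock and leave everything else unchanged.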